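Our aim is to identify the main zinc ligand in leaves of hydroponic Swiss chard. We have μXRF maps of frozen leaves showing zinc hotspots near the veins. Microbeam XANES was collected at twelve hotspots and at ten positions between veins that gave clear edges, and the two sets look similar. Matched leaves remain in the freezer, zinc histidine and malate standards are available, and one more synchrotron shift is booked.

The primary comparison will be between hotspots and bulk tissue. The ten positions with clear edges may be moderately enriched, so their similarity to hotspots does not establish how dilute zinc is bound. More such points would not help.

We will therefore spend the shift first on broad-beam XANES of matched, intact, frozen leaves, avoiding fresh grinding, which can mix zinc with vacuolar acids. This spectrum will determine our whole-leaf conclusion.

Bulk and microbeam fits will share standards and energy calibration. Any malate component will be called malate-like, as it may include citrate or hydrated zinc.

Each point will be classed as high, moderate or low on the thickness-corrected intensity histogram. We will estimate the share of zinc represented by dividing net counts in the sampled intensity range by total net counts.

Finally, we will fit the bulk spectrum as a mixture of microbeam spectra. A match will support their representativeness, while a mismatch will suggest a missed pool or preparation artifact. Evidence for such mismatches is thin, so we assume no particular ligand. If the bulk measurement fails, whole-leaf speciation will be reported as undetermined.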